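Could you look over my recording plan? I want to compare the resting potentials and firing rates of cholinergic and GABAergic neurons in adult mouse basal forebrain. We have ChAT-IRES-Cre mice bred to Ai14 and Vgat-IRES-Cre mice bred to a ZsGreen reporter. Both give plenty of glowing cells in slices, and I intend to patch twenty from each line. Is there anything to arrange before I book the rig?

Your GABAergic average could include cholinergic neurons, because crosses preserve past Cre expression and the Vgat cross can label most cholinergic cells in this region. Instead, give adult Vgat-IRES-Cre mice about 30 nl of Cre-dependent fluorophore AAV, record four weeks later, and verify by Vgat in situ hybridization.

Keep your ChAT cross, which is usually as specific as virus. Since labs and animals vary, either route needs ChAT immunostaining. Look for staining in at least 95% of fluorescent cells where you record, and drop mice with obvious stray labeling.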